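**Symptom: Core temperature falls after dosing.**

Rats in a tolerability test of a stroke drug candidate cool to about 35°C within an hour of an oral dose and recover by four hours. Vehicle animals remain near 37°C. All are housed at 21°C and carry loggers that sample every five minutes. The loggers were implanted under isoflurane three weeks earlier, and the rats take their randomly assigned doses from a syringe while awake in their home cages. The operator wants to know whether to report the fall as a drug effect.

**Interpretation.** Report it as a drug effect, subject to the usual statistical comparison.

A similar dip can arise when rats go directly from isoflurane anesthesia into unwarmed cages. Their skin vessels are dilated and their heat production is suppressed, so they may lose 2–3°C in the first hour, whatever treatment they received. That explanation requires a recent anesthetic. These animals had theirs three weeks ago and were awake for dosing, so it does not apply. The steady vehicle traces agree with this reading.

**Action.** Proceed with the standard analysis.

1. Calculate each rat's baseline from its readings before the dose.
2. Find its largest fall from baseline, the time of that fall and the time taken to recover.
3. Compare drug with vehicle, using the animal as the unit of analysis, and give confidence intervals.
4. State the dose, time of day and room temperature alongside the result.

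There is no need to repeat the test with postoperative warming or to subtract an allowance for anesthesia. Record transient hypothermia as a finding for this compound at this dose.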